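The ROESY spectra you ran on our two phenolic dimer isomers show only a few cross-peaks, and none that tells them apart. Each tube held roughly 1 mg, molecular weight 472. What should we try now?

I'd check whether sensitivity or the structure is the limit. At 1 mg, weak contacts are easily lost in noise. ROESY remains a sensible choice, since ordinary NOEs can be near zero at molecular weight 472.

First look for cross-peaks that must be present, such as those between ortho aromatic protons. If they are weak or missing, the problem is sensitivity or setup. Put each sample in about 180 µL in a 3 mm tube, use a cryoprobe if available, and recalibrate the pulses. Run selective 1D ROESY on two or three protons near the linkage, with 200 and 400 ms mixing, a 3 second relaxation delay and 512 to 1,024 scans. Alternatively, try NOESY in DMSO-d6 at high field, where slower tumbling can give useful negative NOEs, though recovery is harder.

If those expected peaks are strong, the isomers may simply lack a distinguishing contact. Model both and look for a proton pair within about 3 Å in only one before booking more time. If the key signals overlap, change solvent.

Without such a pair, use HMBC optimized for 8 and 4 Hz for linkage isomers. For diastereomers, compare proton couplings and use calculated shifts with DP4+, which is especially helpful when you have both isomers.

If yours are acyclic 8-O-4′ resveratrol dimers, one possibility at 472, skip further ROESY. Neither it nor couplings separate threo from erythro in DMSO-d6, probably because the linkage rotates. Provisionally assign threo to the isomer with C-7′ and C-8′ about 0.5 to 1 ppm further downfield in that solvent, then check that it has the larger H-7′ to H-8′ coupling in acetone-d6.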